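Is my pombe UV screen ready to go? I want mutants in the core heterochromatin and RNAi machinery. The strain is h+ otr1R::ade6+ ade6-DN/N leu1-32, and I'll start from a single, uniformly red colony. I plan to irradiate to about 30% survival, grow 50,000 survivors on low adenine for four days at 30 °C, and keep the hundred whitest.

**Best answer:** People will ask whether your stock is already losing silencing, but starting from a solid red colony covers that.

I'd look harder at keeping only the top scorers without knowing what a real hit scores. When several processes feed one signal, the defect you want needn't move it furthest, and a strict cutoff can exclude it altogether. Your cutoff is whiteness, which may fill the collection with chaperone, transcription or pigment mutants while the core mutants go in the bin.

The detail to watch is ade6-DN/N. The familiar near-white clr4∆ belongs to ade6-m210 strains. With your allele, clr4∆, dcr1∆ and ago1∆ can all be distinctly pink, and whiter doesn't mean less heterochromatin. Nobody knows why, and not every lab sees the same shade, so test it first.

Before irradiating, plate the parent and an ade6-DN/N clr4∆ strain under your exact conditions. Pick whatever matches clr4∆, and restreak beside both controls. Give lower priority to isolates that are very slow or temperature-sensitive on rich medium, and confirm the rest by H3K9me2 ChIP at dg and tlh.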